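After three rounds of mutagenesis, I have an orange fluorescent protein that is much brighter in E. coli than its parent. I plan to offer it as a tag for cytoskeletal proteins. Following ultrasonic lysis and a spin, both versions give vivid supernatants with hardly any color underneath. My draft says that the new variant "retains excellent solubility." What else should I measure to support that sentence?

So far you can claim only that both proteins are extractable by sonication. Brightness does not exclude aggregation, and ultrasound can break up clumps enough to keep them from sedimenting. The sentence needs an extraction efficiency measured in mild detergent alone.

Prepare matched replicate cultures of parent, variant, mEGFP and empty vector. For each gram of cell paste, mix in 4 mL of B-PER without foaming. After 15 minutes of rocking at room temperature, set aside some lysate and spin the remainder for 10 minutes above 20,000 × g. Resuspend the pellet in an equal volume of reagent, subtract backgrounds, and report the supernatant's share of the combined fluorescence. Keep readings linear and check their sum against the unspun lysate. Poor mEGFP extraction means that lysis needs improving for everything.

Findings vary between laboratories, so sonicate part of each culture to see whether the treatment matters for your proteins. Add a gel for dark material. Before recommending the tag, use size-exclusion chromatography, the organized smooth endoplasmic reticulum assay and test fusions in mammalian cells.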